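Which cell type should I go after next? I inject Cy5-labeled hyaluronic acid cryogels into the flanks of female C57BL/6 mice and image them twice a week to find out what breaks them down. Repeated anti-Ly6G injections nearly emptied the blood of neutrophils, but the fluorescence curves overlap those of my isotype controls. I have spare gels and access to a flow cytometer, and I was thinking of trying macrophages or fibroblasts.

Keep neutrophils on your list. A gel recruits them continually, so it can collect a working population from almost empty blood. Even a tenth of the usual number may make enough oxidant to degrade it on schedule. Overlapping curves therefore cannot show that another cell does the job or has taken it over.

First, divide each gel's signal by its early baseline, and note both the time to 50% and any initial plateau.

Then digest explants on about day 1 and near the control half-life. Include intracellular Ly6G staining, because your antibody can mask the surface marker. Divide the depleted count by the control count, and regard any remainder as possibly sufficient. If you try intraperitoneal clodronate, count gel macrophages too, since they can persist while blood monocytes vanish.

The next two experiments matter most. Put gels in gp91phox-deficient females on your background, alongside normal females. Their phagocytes arrive but cannot mount an oxidative burst. If the burst drives breakdown, expect gels to remain long after control gels disappear.

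Also irradiate normal mice, transplant stem cells and implant gels. Collect some while the signal is flat and others just as it starts falling, to see whether breakdown begins as neutrophils arrive. Run oxidized alginate in irradiated and healthy hosts as well. It degrades by hydrolysis, so its rate should match in both unless irradiation has some broader effect.

For now, write that depleting circulating neutrophils did not appreciably change degradation and that their role remains unresolved. If the oxidase defect blocks breakdown and neutrophil return coincides with its onset, you have support for a key role for functional neutrophils.

The evidence behind this approach is limited to small groups, one material and one site. Both interventions also affect macrophages, so establishing specificity would take neutrophil-restricted deletion or rescue with normal neutrophils.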